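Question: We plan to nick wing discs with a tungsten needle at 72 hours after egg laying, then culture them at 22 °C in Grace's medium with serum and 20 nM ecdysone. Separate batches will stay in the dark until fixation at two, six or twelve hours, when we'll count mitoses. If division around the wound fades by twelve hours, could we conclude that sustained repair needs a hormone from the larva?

Best answer: Light damage is the usual suspect, but your discs are never illuminated while alive.

I'd be more concerned that you are reading a decline outside the body as evidence of something missing. An animal removes substances as well as supplying them, so an isolated organ can also slow down because an inhibitor is no longer cleared.

Here that inhibitor is probably adenosine, which can restrain fly cell proliferation and which larvae destroy with secreted enzymes. Your medium was developed mainly for older discs, and young ones can slow in it while looking intact. You could therefore underestimate their capacity for repair and pursue a hormone they don't need.

Add adenosine deaminase at about 8.3 ng/ml from dissection onwards, giving siblings vehicle instead, and include unwounded discs in both groups. The evidence for a benefit is qualitative, so let the late mitotic counts decide. If division persists with the enzyme, the decline depended on your medium. The juvenile hormone analogue methoprene reportedly doesn't help young discs, and insulin is a question for after you have tried the deaminase.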